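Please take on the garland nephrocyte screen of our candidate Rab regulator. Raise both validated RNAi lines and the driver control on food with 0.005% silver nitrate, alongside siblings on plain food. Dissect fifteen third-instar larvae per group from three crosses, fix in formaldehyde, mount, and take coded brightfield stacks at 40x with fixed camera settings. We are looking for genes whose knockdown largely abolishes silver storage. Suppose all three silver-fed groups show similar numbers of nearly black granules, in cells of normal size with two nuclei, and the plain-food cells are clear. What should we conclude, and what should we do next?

Nearly black granules make me wonder first about saturation. The larvae feed on silver for days, and brightfield contrast flattens once a granule is opaque, so cells taking it up at half the normal rate could end up looking like controls. I therefore cannot claim that uptake is normal. But I am screening for knockdowns that largely abolish storage, and those should leave pale cells or very few granules. Similar numbers of dark granules are hard to reconcile with that, so a lower dose or timed tracer assay would be answering a different question.

Could the granules be something other than silver? Pigment, stress-related melanisation from the knockdown or a fixation deposit should also appear in the plain-food siblings, and those cells are clear. Nor does it look as though I am scoring dying cells or a few abnormal survivors, given their normal size and two nuclei. Coded stacks, fixed camera settings and fifteen larvae from three crosses make it unlikely that bias or one odd vial concealed a large effect.

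Incomplete knockdown is the remaining risk. Residual protein might suffice, or a related regulator might cover for this one, and silver stored before the RNAi took hold could persist. Still, both lines are validated and they agree, while most larval feeding and growth come late, so I would expect a severe block to show. These possibilities limit what I can say about the gene's function, but they give me no particular reason to doubt the screening result.

I would score the candidate as a non-hit, recording that neither RNAi line largely abolished silver storage in third-instar garland cells at 0.005% silver nitrate, and that subtler trafficking effects were not tested. Then I would move to the next gene with the same protocol.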